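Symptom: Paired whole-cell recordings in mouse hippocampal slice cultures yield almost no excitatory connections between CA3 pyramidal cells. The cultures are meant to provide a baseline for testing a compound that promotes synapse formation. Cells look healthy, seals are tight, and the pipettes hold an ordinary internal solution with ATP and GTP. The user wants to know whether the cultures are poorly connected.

Test the pipette solution before blaming the cultures. Nucleotides spilled during the approach may silence connections before recording begins, even when the traces look excellent. Alternate standard and ATP/GTP-free internals across separate, matched cultures, monitoring rundown. Divide connections by tested directions for each, and calculate their ratio with an interval clustered by animal. Allow about 500 directions each to separate 1% from 4%. A clearly higher nucleotide-free rate indicates masking. Evidence for this effect is limited and comes from rat CA3, so run the comparison instead of borrowing a correction factor.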